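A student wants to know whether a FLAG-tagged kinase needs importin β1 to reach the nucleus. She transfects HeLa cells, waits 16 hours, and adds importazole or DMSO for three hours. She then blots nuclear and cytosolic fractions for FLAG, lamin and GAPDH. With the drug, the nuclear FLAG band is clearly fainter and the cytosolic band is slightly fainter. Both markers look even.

**1. What would a quick reading of this blot get wrong?**

It would either credit all the nuclear loss to blocked import or dismiss the drug because nothing piled up in the cytosol. Both readings assume a fixed amount of kinase. Importazole can lower the overall abundance of transiently expressed proteins within three hours, so the cytosolic band may fade even while import is blocked. Lamin and GAPDH are long-lived and may not reveal this decline.

**2. How should she separate an import defect from a general decline?**

She should express a non-nuclear FLAG protein from the same promoter in parallel, and give both constructs drug and DMSO. The control's cytosolic change estimates the general decline, and its nuclear signal marks the background.

After checking fraction purity with both markers, she calculates N as nuclear FLAG divided by lamin, and C as cytosolic FLAG divided by GAPDH. Within each of at least three independent experiments, she then finds:

R = (N_drug / N_vehicle) / (C_drug / C_vehicle)

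A uniform drop cancels out. If she were to retain 45% of nuclear and 90% of cytosolic signal, R would be 0.5. She can infer impaired import when R is reproducibly below one and the control shows no similar nuclear loss. Equal proportional losses suggest reduced abundance alone, and R is unreliable near background.

**3. What must she verify before trusting the conclusion?**

The decline has been seen for only a few related proteins in one cell line, and labs differ. The drug might also change her kinase's turnover so that the control does not track it. She should therefore blot drug and DMSO whole lysates for both constructs. A sharp drop calls for a viability check and a lower dose or shorter exposure. Co-immunoprecipitating importin β1 and imaging mutants that bind it poorly would provide independent support.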